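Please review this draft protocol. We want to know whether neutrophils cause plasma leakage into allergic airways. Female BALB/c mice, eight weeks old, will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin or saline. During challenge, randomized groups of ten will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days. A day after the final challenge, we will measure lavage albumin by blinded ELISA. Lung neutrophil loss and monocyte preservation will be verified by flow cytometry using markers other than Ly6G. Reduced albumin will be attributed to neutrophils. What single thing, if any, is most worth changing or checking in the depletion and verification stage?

Your choice of 1A8 avoids the substantial monocyte depletion caused by anti-Gr-1, and you are checking monocytes anyway. Bound antibody can mask Ly6G and make surviving neutrophils seem absent, but using other markers deals with that. Mice can also raise antibodies against rat IgG and replenish their neutrophils, although three doses over five days leave little time for this, and your lung counts would reveal a failure.

The antibody could itself affect permeability through Fc receptor engagement or the clearance of coated cells. The isotype controls for the immunoglobulin load, while the saline-challenged mice given 1A8 should expose any substantial effect of clearance on baseline leakage.

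That leaves the question of what else 1A8 binds in an allergic mouse. Its reputation for specificity comes largely from other settings, whereas ovalbumin and alum in BALB/c mice produce strongly eosinophilic inflammation. My recollection is that a subset of mouse eosinophils expresses Ly6G, particularly under allergic or IL-5-driven conditions, though I am unsure how efficiently your dose would remove them. Eosinophil granule proteins and lipid mediators can increase airway permeability, so losing those cells could lower albumin. You would then see neutrophil loss, preserved monocytes and reduced leakage, exactly as predicted, while crediting the wrong cell. Neither the isotype nor the saline groups would reveal this.

The most worthwhile change is therefore to add absolute eosinophil counts to the verification, comparing challenged mice given 1A8 with those given isotype. In lung and lavage, identify them as Siglec-F-positive, CD11b-positive cells with high side scatter and low CD11c, which separates them from alveolar macrophages. Percentages would mislead because removing neutrophils changes the denominator. If eosinophil numbers are preserved, your attribution is reasonable. If they fall, that could reflect either direct depletion or lost neutrophil-dependent recruitment, and assigning the reduced leakage to neutrophils alone would be unsafe.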